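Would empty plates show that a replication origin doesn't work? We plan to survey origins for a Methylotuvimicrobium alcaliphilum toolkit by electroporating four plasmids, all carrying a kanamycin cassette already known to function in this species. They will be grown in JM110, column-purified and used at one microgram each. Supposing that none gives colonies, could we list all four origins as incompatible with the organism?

You couldn't. A silent marker is the obvious alternative explanation, though your proven cassette disposes of that.

Your assay judges replication only after the DNA has survived arrival from another species. Survival can depend on methyl marks added by the previous host, possibly because they keep nucleases off. If the DNA fails at that stage, good and bad origins look identical. JM110 adds neither Dam nor Dcm marks, so you could strike usable origins from the toolkit without having tested them.

M. alcaliphilum should be electroporated with plasmid from Dam⁺ Dcm⁺ E. coli, because even a functional vector can give nothing when made without Dcm. Prepare all four in TOP10, together with a known replicating vector, and include a no-DNA control. Count a negative only when it recurs while the known vector succeeds. For any IncP origin, also consider a cured recipient, as the native plasmid may obstruct establishment even by conjugation.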